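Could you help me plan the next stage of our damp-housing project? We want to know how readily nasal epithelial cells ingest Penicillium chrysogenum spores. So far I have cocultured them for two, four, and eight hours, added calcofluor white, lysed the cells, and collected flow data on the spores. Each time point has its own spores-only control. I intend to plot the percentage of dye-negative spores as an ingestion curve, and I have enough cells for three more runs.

Spend those runs measuring where the spores are. Aspergillus conidia can stain faintly merely from being cultured with epithelium, which makes external ones look ingested. Your spores-only wells would miss that effect, however carefully timed. The evidence is narrow and may not extend to Penicillium, so this plan includes a check.

1. Label the spores before adding them, and hold serum constant.
2. Fix at each time point, adding an early one when ingestion should be negligible. Outline the cells with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
3. Take confocal z-stacks spanning the cells. Accept a spore as ingested only if side views show it completely enclosed.
4. Score 100–200 cell-associated spores in each of three wells per run. Plot 100 × ingested / (ingested + attached).
5. Include macrophages to show that you can detect ingestion.

In parallel wells, use your original staining procedure and see whether plainly external spores are bright. Keep the flow assay only if they are, the populations separate, and its percentages match the stacks.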